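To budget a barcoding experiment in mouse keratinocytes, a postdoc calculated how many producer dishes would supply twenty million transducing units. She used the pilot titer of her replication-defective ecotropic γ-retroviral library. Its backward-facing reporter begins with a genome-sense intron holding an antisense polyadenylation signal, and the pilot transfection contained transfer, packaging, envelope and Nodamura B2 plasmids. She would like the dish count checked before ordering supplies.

The count may be inflated because the pilot included B2. Her intron already keeps double-stranded RNA from forming, and in that setting B2 can depress yield. The penalty is not well enough established to apply a correction factor.

She should make at least three pairs of small preparations, with B2 or equal empty plasmid, and plan on omitting B2. Dividing twenty million by the B2-free titer, then by the harvest volume per dish, gives the count. If it remains excessive, she should check for competing backbone splice sites before ordering.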